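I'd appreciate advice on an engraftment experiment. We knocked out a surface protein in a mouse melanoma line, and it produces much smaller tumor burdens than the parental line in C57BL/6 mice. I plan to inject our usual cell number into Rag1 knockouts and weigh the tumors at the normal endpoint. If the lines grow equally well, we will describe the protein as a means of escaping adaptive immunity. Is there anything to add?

Add groups receiving tenfold fewer cells of each line. In an immunodeficient mouse, your usual number could compensate for poor engraftment and make it look like immune escape. This caution is borrowed from limited bacterial work, so pilot your own range. Look for a cell number at which parental tumors form reliably and the knockout lags, then confirm in fresh mice with a re-expression control, reporting every dose. Such a lag shows a role beyond adaptive immunity. Your proposed description needs equivalence near the parental engraftment threshold, plus a deficit in normal mice that coincides with adaptive responses.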